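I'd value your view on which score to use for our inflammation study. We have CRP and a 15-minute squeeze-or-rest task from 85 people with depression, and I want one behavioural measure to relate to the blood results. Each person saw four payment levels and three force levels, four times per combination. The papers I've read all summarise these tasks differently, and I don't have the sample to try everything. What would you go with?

I'd use the proportion of all 48 offers accepted. It captures overall willingness to work and is usually more reliable than slopes or fitted parameters from so few trials. Count decisions to squeeze, whether or not the squeeze succeeded.

1. Plot the scores before looking at CRP, and check that acceptance rises with payment and falls with force. Count those who accepted every offer, and separately those who accepted none.
2. Preregister one regression of the score on log CRP, adjusting for age, sex, BMI and smoking. Use robust standard errors, since the score is bounded.
3. Plan sensitivity checks adding antidepressant use and depression severity, and excluding CRP above 10 mg/L, which can reflect acute infection. Also report the result without those who always accepted, keeping the full sample primary, since their top score may reflect a fixed rule rather than high motivation. This may be more common in depression, but that is uncertain, so check your own count.

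If many people accepted nearly everything, use acceptance at the highest force level instead, making that decision while still blind to CRP. If your hypothesis is specifically that inflammation makes effort more costly, I'd choose a mixed logistic model with payment, force and CRP, random intercepts and payment and force slopes, and the CRP by force interaction as the single test. That addresses the question more directly, as the overall proportion cannot separate disliking effort from caring little about money.

With 85 people you have about 80% power for a correlation of 0.3. CRP associations are often smaller, so report the confidence interval and treat a null result cautiously.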